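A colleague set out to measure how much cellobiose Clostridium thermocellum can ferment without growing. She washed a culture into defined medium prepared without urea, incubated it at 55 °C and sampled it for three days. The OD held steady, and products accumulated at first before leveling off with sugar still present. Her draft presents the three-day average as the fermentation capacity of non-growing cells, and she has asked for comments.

The missing urea matters here because the incubation ran well past one day. Nitrogen deprivation impairs fermentation as well as growth, typically bringing it to a halt after about 24 hours with something like half the cellobiose remaining. Ammonium may be needed to activate pyruvate phosphate dikinase and malic enzyme, though this explanation is unproven. Her average therefore understates what arrested cells can do.

She should repeat the work with urea restored and sulfur as the limiting nutrient.

1. Leave out sodium sulfate and use 0.01 g/L cysteine in place of 0.1 g/L. Neither eliminate cysteine nor replace it with sulfide, another sulfur source. Take extra care to exclude oxygen.
2. Use chloride salts for any bulk magnesium or ammonium sulfate. Trace metal sulfates, phosphate, vitamins and cellobiose need no change.
3. Transfer growing cells, washed anaerobically, at OD600 0.6 to 0.7.
4. Set up a complete-medium control, expecting OD 2.5 to 3, and a sulfur-limited control lacking sugar, expecting no more than about 0.2 mM acetate from glycogen.
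5. Sample frequently through roughly one doubling, and count time from the start of the plateau. Look for carried-over sulfur if growth goes much further, and raise the cellobiose if too little is left.
6. Assay both sugars, acetate, ethanol and lactate, which becomes substantial when sulfur is short.
7. Count as fermented only the moles of cellobiose lost minus half the moles of glucose gained. Yield is product divided by that quantity. Specific rate is that quantity per liter, divided by biomass concentration and elapsed time.

The revised draft should describe the cells as sulfur-limited and replace the single average with rates for consecutive periods, since they fall steeply at 55 °C. Support for this formulation is narrow, so she should confirm that her own cells go on converting sugar after the first day while the OD stays flat.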